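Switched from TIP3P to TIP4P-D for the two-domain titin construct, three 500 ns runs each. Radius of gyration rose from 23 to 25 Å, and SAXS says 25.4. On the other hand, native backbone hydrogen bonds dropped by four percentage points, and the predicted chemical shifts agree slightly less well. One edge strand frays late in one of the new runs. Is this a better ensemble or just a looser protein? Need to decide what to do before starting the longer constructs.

My bet is a better interdomain arrangement with slightly destabilized domains. TIP4P-D strengthens protein-water dispersion, which reduces sticking but can weaken folds. Your existing runs can separate these effects:

- Calculate each domain's Rg. If these are unchanged while the domains move apart, the expansion isn't loosening.
- Exclude the frayed segment and recompare hydrogen bonds and shifts per residue. Recovery means the damage is local, and differences within replicate scatter mean little.
- Fit the full SAXS curve with a hydration-aware method such as WAXSiS, since hydration can add around 1 Å to Rg.

If the cores hold and the curve improves, use TIP4P-D for the longer constructs. Keep checking hydrogen bonds in each added domain, since the trade-off can differ between domains. If losses are widespread, or fraying recurs when you extend to 1 µs, test a99SB-disp with its own water first.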